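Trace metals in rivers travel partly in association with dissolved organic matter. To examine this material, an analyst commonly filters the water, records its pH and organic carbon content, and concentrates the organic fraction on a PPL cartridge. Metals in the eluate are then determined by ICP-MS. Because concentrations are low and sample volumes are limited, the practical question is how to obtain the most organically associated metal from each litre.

Fresh water should be brought to a measured pH of 2 with trace-metal-grade HCl after filtration. Condition the sorbent with methanol followed by 0.01 M HCl, and apply the sample slowly, allowing a gram of sorbent for each millimole of carbon. Wash with two cartridge volumes of 0.01 M HCl, dry under nitrogen, and elute with at least 5 mL of methanol per gram.

Adding acid may seem unwise, since it dissociates some complexes. An intact complex, however, is recovered only if it sticks to the sorbent, and near pH 8 most ligands are too highly charged to do so. Protonation improves carbon retention about fourfold, which more than repays the loss. Expect roughly double the copper, quadruple the cobalt and tens of times the chromium.

These factors rest on limited evidence. Verify them by extracting one representative water in replicate at both pH values and subtracting blanks, especially for chromium. From a salinity of about 17 upwards, natural pH serves as well or better for copper and nickel. Work on intact complexes also requires a natural-pH extract, because high yield does not establish that the original binding survived.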